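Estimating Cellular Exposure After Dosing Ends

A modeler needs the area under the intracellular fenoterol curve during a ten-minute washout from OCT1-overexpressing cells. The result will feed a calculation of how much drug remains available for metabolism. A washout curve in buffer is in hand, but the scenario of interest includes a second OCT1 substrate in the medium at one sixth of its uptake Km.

The area requires a curve measured with both drugs present. Adjusting the buffer curve for 14% external occupancy could underestimate exposure nearly twofold, because an incoming substrate can restrain export and about double cellular content within two minutes. Unchanged uptake does not exclude this.

Wash out equally loaded cells with and without the partner, sampling at 0, 0.25, 0.5, 2, 5 and 10 minutes. Sum (C₁ + C₂) × Δt/2 across intervals. Until then, model doubled retention as one scenario only, since support comes from a single, different pair.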